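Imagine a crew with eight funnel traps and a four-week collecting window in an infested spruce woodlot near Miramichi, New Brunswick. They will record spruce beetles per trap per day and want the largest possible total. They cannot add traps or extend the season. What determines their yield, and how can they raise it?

Catch depends on attraction as well as abundance. Write total catch as traps × days × daily catch per trap. With the first two fixed, the crew must raise the third. In infested New Brunswick stands, replacing the standard Atlantic lure with MCOL, seudenol and spruce terpenes multiplies it severalfold, while cutting catches of the predator *Thanasimus dubius*. That multiplier has no confirmed explanation and needs checking locally elsewhere. The crew should therefore omit frontalin and release, at 25°C, 2 to 4 mg/day each of racemic MCOL and racemic seudenol, with 120 to 130 mg/day of terpenes.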